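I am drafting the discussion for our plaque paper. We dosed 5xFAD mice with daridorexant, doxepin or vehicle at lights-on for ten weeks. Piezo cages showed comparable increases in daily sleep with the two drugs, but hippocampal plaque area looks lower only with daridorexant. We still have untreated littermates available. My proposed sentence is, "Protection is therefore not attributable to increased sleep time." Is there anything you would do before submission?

I would withdraw that sentence for now. Doxepin can leave mice awake but motionless and breathing regularly, which piezo counts as sleep. If it inflates the reading more than daridorexant does, a benefit caused by sleep would produce exactly your pattern, even after vehicle subtraction.

Fit transgenic littermates with EEG/EMG and record them in the piezo cages under all three treatments, with the same doses and timing. Counterbalance the order and wash out between treatments. Summarize hourly wake, NREM and REM separately for each lighting phase. With bias defined as piezo minus EEG sleep, each drug's true gain is its piezo gain − (its bias − vehicle bias). Evidence on doxepin's bias is too thin to supply a ready-made correction.

The deciding comparison is daridorexant against doxepin on EEG total and NREM sleep. Its confidence intervals must exclude differences that are large relative to the gain, or the doses need rematching by EEG.

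Meanwhile, write, "Plaque burden differed despite similar piezo estimates, which could reflect more true sleep, different sleep architecture or sleep-independent actions."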